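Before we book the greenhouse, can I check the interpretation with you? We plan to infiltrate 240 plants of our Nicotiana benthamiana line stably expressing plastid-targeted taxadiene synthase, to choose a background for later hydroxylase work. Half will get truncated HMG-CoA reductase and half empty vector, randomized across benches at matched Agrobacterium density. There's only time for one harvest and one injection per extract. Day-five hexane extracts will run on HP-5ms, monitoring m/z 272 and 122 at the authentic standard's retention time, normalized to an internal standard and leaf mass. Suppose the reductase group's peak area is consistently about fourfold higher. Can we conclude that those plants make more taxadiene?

Let's start with what could produce a fourfold difference. Randomization and matched Agrobacterium density deal with bench and infiltration effects, while the internal standard and leaf mass cover recovery and sample size. With 120 plants per group, single injections add little uncertainty. So we can trust that the peak is larger, and the question becomes what is in it.

Truncated HMG-CoA reductase drives the cytosolic mevalonate pathway. Our synthase sits in the plastid, where its GGPP comes mainly from the MEP pathway. Precursors can cross between the compartments, so a gain is possible, but exchange is usually limited and fourfold would be surprising. Meanwhile, we fully expect the reductase to raise other isoprenoids, many of which extract into hexane.

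Could one of those pass for taxadiene? Sterols and squalene elute much later, and simple sesquiterpene hydrocarbons are too light to give m/z 272. Diterpenoids are harder to dismiss. Their hydrocarbon isomers share that mass, and alcohols such as geranyllinalool, whose derivatives Nicotiana makes abundantly, can reach it by losing water. The 122 ion and retention time make us more selective, but a terpenoid eluting nearby could contribute to both channels. We don't know that one does. However, the standard only tells us where taxadiene runs, and the empty-vector plants cannot reveal a background that the reductase itself induces. Replication would simply reproduce that error.

We can separate these explanations within the one harvest by including a few plants lacking taxadiene synthase, infiltrated with each construct. We should also acquire full scans alongside the selected ions in the same injection, so we can compare the peak's spectrum with the standard.

As designed, we run a real risk of counting an induced host compound as taxadiene. Let's book the greenhouse with those two additions, and conclude that the plants accumulate more taxadiene if the spectrum matches and the synthase-free plants lack the peak.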